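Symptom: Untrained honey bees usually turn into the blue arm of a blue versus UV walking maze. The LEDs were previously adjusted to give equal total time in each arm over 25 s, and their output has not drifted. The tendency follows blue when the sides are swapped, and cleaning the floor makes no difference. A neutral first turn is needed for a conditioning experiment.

Likely cause: Bees stay longer in UV, so total times even out only when UV is dim enough to draw fewer entries.

Remedy: Recalibrate on first turns. Measure the proportion turning to UV at several intensity ratios, fit it against log ratio, and select the 0.5 point. This remedy is untested, so verify it on unused bees. Separately, plot arm occupancy second by second, as UV will probably now win on time. If no ratio balances both measures, change the pair or use measured control behaviour as the baseline.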